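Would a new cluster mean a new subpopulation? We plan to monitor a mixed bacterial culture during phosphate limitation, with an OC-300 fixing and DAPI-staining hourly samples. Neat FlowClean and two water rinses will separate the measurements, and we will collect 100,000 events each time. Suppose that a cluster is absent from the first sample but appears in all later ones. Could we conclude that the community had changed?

Best answer: Your later samples differ from the first in another respect: they are prepared in equipment that has just been washed. Cleaning chemicals that linger can modify a specimen, and repeating the wash makes the artefact look reproducible.

FlowClean can reshape DAPI fingerprints at full strength or 10%, probably through droplets that escape both rinses. Your cluster might therefore be ordinary cells altered in the sampler, and you couldn't attribute it to phosphate.

Use one part FlowClean to 99 parts ultrapure water throughout the sample path, keeping the two rinses. Neat cleaner is hardly more effective than water at removing cells. Run a pre-fixed reference repeatedly to check stability, and stain some culture aliquots by hand, where a real cluster should also appear. Even with the 1% wash, allow for about 1–4% carryover from the previous sample, well above 0.1%, when interpreting faint clusters.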